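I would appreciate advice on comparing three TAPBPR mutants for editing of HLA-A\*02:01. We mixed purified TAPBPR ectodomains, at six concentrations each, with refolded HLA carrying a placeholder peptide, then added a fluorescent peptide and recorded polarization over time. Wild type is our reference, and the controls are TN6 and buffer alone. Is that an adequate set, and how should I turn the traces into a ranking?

These traces arise as fluorescent peptide replaces the placeholder in folded HLA and tumbles more slowly. TN6 becomes a misleading control in cellular rescue assays, where natively anchored TAPBPR probably chaperones nascent MHC-I. Your wells contain only soluble ectodomains and already folded complexes, so TN6 is appropriate and your controls can stay.

Go ahead with the standard analysis. Fit a single exponential to each rising trace, plot apparent rate against TAPBPR concentration, and rank the mutants by slope relative to wild type. Expect TN6 to remain close to buffer alone.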